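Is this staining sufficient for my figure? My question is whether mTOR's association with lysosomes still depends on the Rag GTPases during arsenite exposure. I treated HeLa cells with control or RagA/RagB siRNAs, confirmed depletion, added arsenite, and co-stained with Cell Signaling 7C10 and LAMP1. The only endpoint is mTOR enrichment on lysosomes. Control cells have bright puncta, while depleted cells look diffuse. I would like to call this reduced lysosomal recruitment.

Yes, that reading is sound if the measurements agree. Calculate background-corrected 7C10 intensity within LAMP1 regions divided by intensity in the surrounding cytoplasm, and compare your siRNA groups.

One antibody would fall short if you were asking where else mTOR goes under stress. Clone 7C10 can leave stress granules dark, so that question needs sister coverslips stained with a granule-detecting antibody such as sc-1549-R. Your only endpoint is lysosomal, which is exactly the pool 7C10 reports. Keep your staining, and word the legend in terms of lysosomal mTOR.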